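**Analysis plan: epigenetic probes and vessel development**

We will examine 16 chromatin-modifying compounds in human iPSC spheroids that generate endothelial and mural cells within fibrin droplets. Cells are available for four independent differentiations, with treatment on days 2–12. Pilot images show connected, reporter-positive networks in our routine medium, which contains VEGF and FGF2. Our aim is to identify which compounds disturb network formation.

Every compound will be tested both in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2, on the same plate with separate vehicle controls. The factors encourage outward sprouting over assembly within spheroids while changing final network size little. A compound can nevertheless destroy vessels in just one condition, so our routine medium alone could conceal activity.

Because evidence across cell lines is lacking, we will first verify that both media support networks and that supplements increase sprouting around day 6.

On day 12, we will measure vessel area, branch count and mean branch length, deriving diameter as area/(count × mean length). Sheets, rounded cells and absent endothelium will receive separate scores.

Effects will be expressed relative to vehicle in the matching medium, with thresholds based on that medium's control variability. Crossing a threshold in either medium will qualify a compound as a hit. Claims of medium dependence will require a compound-by-medium interaction across differentiations, and will refer to the two factors jointly, since they are varied together.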